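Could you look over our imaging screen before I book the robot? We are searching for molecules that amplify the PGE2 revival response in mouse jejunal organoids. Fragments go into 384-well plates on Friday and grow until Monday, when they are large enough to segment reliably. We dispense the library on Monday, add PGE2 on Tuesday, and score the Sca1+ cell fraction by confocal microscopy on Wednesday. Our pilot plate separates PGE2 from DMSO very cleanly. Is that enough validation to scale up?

The Friday-to-Monday gap uses up the roughly 72 hours in which newly plated organoids activate YAP on their own. Molecules that maintain YAP activity but cannot start it may therefore score as blanks. Your pilot would look clean regardless, since PGE2 still induces Sca1 after that period.

Run another pilot, seeding on Monday and dispensing on Tuesday. Renew the treatments on Wednesday with or without PGE2, starting at 500 nM and reducing it if the signal saturates. Image on Thursday with a dead-cell stain, and adapt the segmentation to smaller organoids. DMSO wells on the same plate account for the response to passaging.

Using live-cell Sca1+ percentages, subtract each molecule's gain over DMSO from the combination's gain over PGE2. Scale up once a reference enhancer, such as 500 µM melatonin, gives a positive difference across independent cultures.

Support for this timing comes from a single compound at high concentration, and your plate format may shift the window. Stain untreated wells for nuclear YAP daily through Day 4, and dispense before it drops.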